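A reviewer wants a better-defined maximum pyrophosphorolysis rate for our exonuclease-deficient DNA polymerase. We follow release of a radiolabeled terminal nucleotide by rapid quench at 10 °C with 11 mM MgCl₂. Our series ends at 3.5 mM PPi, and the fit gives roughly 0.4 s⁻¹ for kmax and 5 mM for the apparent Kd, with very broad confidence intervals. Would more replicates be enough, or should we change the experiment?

Replicates will do little to locate a plateau you have not approached. Add points at 6, 8 and 10 mM, reaching twice your apparent Kd. These exceed the roughly 5 mM that stays soluble with magnesium, but you have about half a minute before precipitation.

Load enzyme, DNA and PPi together without metal, and verify that PPi does not bind in that state. Deliver MgCl₂ from the other side, along with about 20 µM of the matching cold dNTP to block label reincorporation and further shortening. From k = kmax[PPi]/(Kd,app + [PPi]), your new half-lives should be around three seconds, so sample through 15 seconds.

Resist correcting for catalytic metal occupancy, even at 10 mM PPi. If chemistry is much faster than nucleotide release, losing some free Mg²⁺ barely affects the observed rate.

Your conditions may behave differently, as this rests on a single system. Watch a blank for cloudiness, and look for single exponentials with rates on one hyperbola. Suspect precipitate if curves stall late, and try more magnesium if they start more slowly at high PPi. Report apparent constants.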